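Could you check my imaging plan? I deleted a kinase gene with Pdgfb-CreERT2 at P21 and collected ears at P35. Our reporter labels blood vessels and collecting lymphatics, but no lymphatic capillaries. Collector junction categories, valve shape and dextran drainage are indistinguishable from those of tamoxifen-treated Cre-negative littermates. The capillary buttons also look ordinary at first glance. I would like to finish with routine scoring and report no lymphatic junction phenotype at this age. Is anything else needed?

Your plan is sound. Untargeted capillaries become a concern when they empty into badly disrupted collectors, which can disorganize their buttons within two weeks. Your collectors have normal junctions, valves and drainage, so that concern does not apply.

Score button length, spacing and orientation blind to genotype, average per mouse, and compare with littermate capillaries. If the scores agree, report no detectable junction phenotype at P35. You need no additional driver. State that the capillaries were unrecombined, so the kinase's role within them remains untested.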